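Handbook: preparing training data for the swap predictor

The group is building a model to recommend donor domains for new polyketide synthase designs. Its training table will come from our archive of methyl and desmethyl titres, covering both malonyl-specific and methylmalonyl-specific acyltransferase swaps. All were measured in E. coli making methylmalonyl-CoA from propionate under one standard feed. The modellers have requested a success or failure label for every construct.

1. Withhold labels from malonyl swaps tested only on propionate. Their ratios combine selectivity with a shortage of malonyl-CoA, so the model could learn to reject good donors. Cross-validation would not expose this shared bias.

2. Remeasure them with Rhizobium trifolii matC and matB integrated under lacUV5. Importing and activating fed malonate can raise desmethyl/methyl over a hundredfold, enough to flip a label.

3. Use rich defined medium, cooling to 18 °C at OD600 0.6. Add 0.1 mM IPTG, 20 mM neutralized sodium malonate and, for the other modules, 20 mM propionate. Allow six days.

4. Cross the presence of matBC with the presence of malonate, to verify that desmethyl titre rises and needs both.

5. Derive labels from supplemented cultures. Store both titres, molar ratio, host and feed, since good selectivity can accompany poor yield.

6. Label nonresponders as failures only after LC-MS or an RppA reporter confirms higher malonyl-CoA, because supplementation itself can fail.

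7. Never rescale archived ratios by one common factor. The response is poorly mapped across domains and can differ between positions.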